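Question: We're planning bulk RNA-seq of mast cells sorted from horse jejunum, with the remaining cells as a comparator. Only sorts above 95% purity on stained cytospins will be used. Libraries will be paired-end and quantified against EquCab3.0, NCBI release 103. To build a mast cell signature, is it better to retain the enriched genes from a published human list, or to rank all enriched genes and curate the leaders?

Best answer: Contamination is what people usually raise with sorted cells, but your cytospin threshold covers that well enough for the leading markers.

The weak point is intersecting two lists by name when one comes from an imperfect annotation. A mislabelled gene fails to match however strongly it is expressed, and because its symbol looks ordinary, nothing prompts you to investigate.

Single-cell data from horse airways suggest that tryptase is labelled RET in this reference. I would expect that to carry over to bulk gut libraries, since the fault lies in the annotation. The human list would then cost you a prime signature gene, and you might dismiss the RET counts as enteric neuron RNA.

Take your second option. Confirm enrichment of MS4A2, FCER1A and GATA2, then read down the fold-change ranking for unlikely names. Check RET first, by extracting its protein from the files used for quantification. The kinase is about 1,100 residues long, while tryptase is about 275 and should align closely with human tryptases, including their catalytic histidine, aspartate and serine. If that is what you find, keep it as "tryptase (annotated as RET)" and fix the mapping before any pathway analysis.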